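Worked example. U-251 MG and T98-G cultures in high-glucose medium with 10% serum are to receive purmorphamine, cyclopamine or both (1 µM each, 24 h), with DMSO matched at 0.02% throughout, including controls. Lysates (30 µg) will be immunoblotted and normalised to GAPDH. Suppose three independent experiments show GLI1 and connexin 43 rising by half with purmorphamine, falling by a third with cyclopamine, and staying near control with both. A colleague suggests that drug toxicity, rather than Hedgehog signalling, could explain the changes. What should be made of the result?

The result supports regulation of connexin 43 by Hedgehog signalling in these cells, and toxicity is a poor explanation.

Both drugs are at a modest dose. Cyclopamine's nonspecific toxicity generally needs roughly ten times more, and the DMSO is negligible and matched. Loading equal protein and normalising to GAPDH also means that simply having fewer cells would not change the readings. Most tellingly, two toxic drugs together should do more damage, yet the combination stays near control. That is what an agonist and an antagonist of Smoothened should do, and GLI1, a direct pathway target, follows the same pattern. Connexin 43 therefore rises and falls with pathway activity.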